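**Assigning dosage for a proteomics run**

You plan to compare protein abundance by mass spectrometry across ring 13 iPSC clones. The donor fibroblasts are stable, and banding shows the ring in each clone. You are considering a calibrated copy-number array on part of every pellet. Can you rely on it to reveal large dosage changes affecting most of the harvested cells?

**Answer:** Yes. Arrays reveal large gains and losses present in most of a sample, though they do not show which cells carry them.

**If you skip it:** Dosage along the ring chromosome can depart from the donor's while metaphases still show a ring. You could then attribute a protein difference to regulation when its gene has changed in copy number.

**Action:** Split each pellet before lysis and array its DNA. Compare the profile with the donor's and with at least 25–50 banded metaphases. Keep matching breakpoints, and otherwise relabel the clone or choose a verified one.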